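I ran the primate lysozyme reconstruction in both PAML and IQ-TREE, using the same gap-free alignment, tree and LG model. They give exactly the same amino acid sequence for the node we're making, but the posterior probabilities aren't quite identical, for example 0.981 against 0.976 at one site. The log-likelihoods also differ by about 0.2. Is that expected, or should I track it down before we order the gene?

Yes, that's expected, and I'd order the gene. Two programs giving the same sequence, with posteriors differing by 0.005 and log-likelihoods by about 0.2, is good agreement.

Even with the same tree and LG matrix, each program normally re-estimates branch lengths and any gamma shape parameter using its own optimiser, stopping rules and minimum branch length. Primate lysozymes are short and closely related, so those estimates are only loosely constrained, and small differences carry through to the posteriors. Settings such as the number of rate categories or the source of amino acid frequencies can also contribute, but there's no need to chase them when the sequence is unchanged.

The more useful thing to look at before ordering is whether any site is ambiguous in both programs, say with a best residue below 0.8 and a runner-up above 0.2. If so, consider ordering a second gene carrying those alternatives, so you can show that your results survive the uncertainty. If not, one construct will do.

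For the methods, record both versions and their settings, report the posteriors from one, and say that the other recovered an identical sequence.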